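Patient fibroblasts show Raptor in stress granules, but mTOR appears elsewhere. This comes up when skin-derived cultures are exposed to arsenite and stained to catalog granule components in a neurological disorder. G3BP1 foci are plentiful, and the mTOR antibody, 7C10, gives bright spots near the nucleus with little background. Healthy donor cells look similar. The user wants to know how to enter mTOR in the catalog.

Suspect the antibody first. 7C10 favors mTOR on lysosomes, so blank granules do not justify entering it as absent.

To resolve this, process two coverslips per donor and treatment side by side. Probe one with a granule-detecting mTOR antibody, such as Santa Cruz sc-1549-R, plus G3BP1. Probe the other with 7C10 plus LAMP1. Their shared rabbit host prevents ordinary co-staining. Judge each compartment by its own antibody's enrichment above neighboring cytoplasm. This behavior is only qualitatively documented and may vary in fibroblasts, so list mTOR as a component only if silencing it reduces the granule staining.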